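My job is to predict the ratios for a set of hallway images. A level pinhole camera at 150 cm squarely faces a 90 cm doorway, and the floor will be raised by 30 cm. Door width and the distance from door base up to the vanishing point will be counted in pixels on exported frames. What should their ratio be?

Subtracting a floor offset gives a geometric reference, and those can be poor substitutes for perceived ones. A viewer's eye level may lie far from the vanishing point and lift along with the floor. For passability judgments, I'd therefore want each person's subjective eye height in each scene, and both ratios.

But that discrepancy arises in perception, and both my lengths are pixel counts. Under pinhole projection, lengths in a plane parallel to the image shrink equally, and a level hallway's vanishing point marks camera height. Simple subtraction is exact here.

I expect 90/150, or 0.60, with the original floor, and 90/120, or 0.75, with the raised one, give or take pixel rounding. Those are the predictions I'll send.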